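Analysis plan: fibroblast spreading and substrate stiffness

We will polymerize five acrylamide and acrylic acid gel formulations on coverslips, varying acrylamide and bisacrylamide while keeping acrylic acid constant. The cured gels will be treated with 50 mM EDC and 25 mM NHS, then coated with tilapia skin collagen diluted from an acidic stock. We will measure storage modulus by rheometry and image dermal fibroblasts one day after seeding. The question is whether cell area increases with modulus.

The planned NHS:EDC molar ratio of 0.5 needs no adjustment. That ratio is a concern when EDC and NHS turn an acidic solution of tilapia collagen into a gel and their dose is used to grade its stiffness. In that setting, 0.5 gives a narrower, less regular range than 0.1. Our gels will be solid before they meet either reagent. Their monomer and bisacrylamide contents determine the modulus, and the coupling step only fastens collagen to them.

The work will proceed as follows.

1. Prepare three independent batches of all five formulations, with companion discs for rheometry and spare coverslips for staining. Wash out residual monomer and let the gels swell to equilibrium.
2. Activate every gel with freshly dissolved 50 mM EDC and 25 mM NHS in MES buffer at about pH 6, for 20 minutes at room temperature.
3. Rinse briefly, apply the same dilute collagen solution to each gel, and leave overnight at 4 °C. Wash thoroughly in PBS.
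4. Measure the coated companion discs at 37 °C, using one frequency and a strain within the linear viscoelastic range.
5. Stain the spare coverslips for collagen and compare coverage across formulations, so that a difference in coating is not mistaken for a response to stiffness.
6. Seed cells at one low density, fix them after 24 hours, and outline isolated cells with the formulation concealed from the analyst.
7. Average cell area within each gel. Regress these averages on the logarithm of measured storage modulus, including batch as a blocking factor, and report the slope with its confidence interval.

We will build the stiffness series through the polymer formulation and use the standard coupling recipe, unchanged, on all five groups.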